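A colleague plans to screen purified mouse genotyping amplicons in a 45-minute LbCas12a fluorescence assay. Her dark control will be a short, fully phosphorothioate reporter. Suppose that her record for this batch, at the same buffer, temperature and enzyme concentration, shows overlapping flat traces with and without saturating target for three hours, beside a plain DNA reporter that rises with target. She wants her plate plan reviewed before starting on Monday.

Review. The control's chemistry deserves a look, because phosphorothioate throughout, like 2′-O-methyl throughout, generally gives short reporters only partial protection from activated LbCas12a. That causes trouble when someone trusts the modification alone and treats the strand as uncuttable. For a new strand that had to survive, I would specify locked nucleic acid (LNA) at every position, since that protects completely, whereas a few LNAs only delay or steer cleavage.

However, labs get different results with these chemistries, so the deciding evidence is a check of the actual reporter against plain DNA, with and without target. Her record is exactly that check. The rising DNA trace shows that the enzyme was active, and her control stays at baseline for four times the length of her assay. The batch and conditions match those she will use. Whatever the reason for its stability, it does the job required here, and replacing it would not improve her genotype calls.

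The plan is approved as written. She should keep the phosphorothioate control and start on Monday.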